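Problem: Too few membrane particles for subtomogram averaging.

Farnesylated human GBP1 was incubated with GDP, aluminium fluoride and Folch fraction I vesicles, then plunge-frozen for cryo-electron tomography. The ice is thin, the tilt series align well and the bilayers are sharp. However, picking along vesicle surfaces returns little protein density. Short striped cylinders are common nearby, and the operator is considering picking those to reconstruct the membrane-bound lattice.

The telling detail is Folch fraction I without added cholesterol. Although this extract is anionic, activated GBP1 mostly leaves it bare and hides its farnesyl groups inside soluble polymers. The cylinders are probably these polymers seen sideways, so averaging them as membrane tubules would be a mistake.

Diagnosis: Look for layers about 8 nm apart and face-on discs about 59 nm wide with dense hubs. Freeze a lipid-free reaction, which should contain the same objects.

Remedy: Remake the vesicles from brain polar lipid extract, or add 25% cholesterol to Folch. Extra phosphatidylserine or PI(4,5)P2 is ineffective. Incubate 10 µM GBP1 and 0.5 mg/ml lipid in magnesium buffer with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature.

Verification: Before collecting again, require both a vesicle-hugging fringe about 28 nm deep and an activation-dependent rise in FRET from Alexa Fluor 488 on GBP1 to rhodamine-PE in the bilayer. Laboratories report mixed outcomes with these lipids, so test your old and new vesicles together.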